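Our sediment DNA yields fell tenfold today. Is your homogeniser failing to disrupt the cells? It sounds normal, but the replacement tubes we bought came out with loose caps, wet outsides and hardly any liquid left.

The replacement tubes are much more likely to be at fault than the homogeniser. Loose caps, wet outsides and missing liquid mean that they leaked during the run, taking your DNA with the lysate. That alone could explain a tenfold drop.

Most likely the new caps cannot withstand bead beating, or the tubes sit badly in the holder. Go back to the originals, or use reinforced screw-cap tubes with O-rings specified for your instrument. Grit on the rim or overfilling can also spoil the seal, so wipe the threads, tighten firmly and leave about a third of the tube empty. For a 2 mL tube, 0.25 g of sediment and about 0.8 mL of buffer is typical. If the tubes came out hot, pressure may have contributed, so beat in bursts of 30 to 45 seconds with a couple of minutes of cooling between them.

Before running anything else, unplug the machine, clean the holder and chamber, and check for loose beads or a damaged clamp. Use detergent and water, then 70% ethanol, and let everything dry. Keep bleach away from the spill if your buffer contains guanidine, because the mixture can release toxic gas.

To confirm the cause, fill a few old and new tubes with beads and water, weigh them, run your usual programme, then wipe and reweigh them. A loss of more than a few milligrams suggests a leak. If only the new ones leak, you have your answer, whereas leaks from both point to the holder or settings. Then extract a sediment that has worked before, using tubes that passed. If its yield is still low, check that the beads match the originals and that ethanol was added to the wash buffers. A vortex adapter at full speed for ten minutes makes a useful comparison with the homogeniser.

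Re-extract today's samples from fresh aliquots if you can, since the leaks may also have cross-contaminated them.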